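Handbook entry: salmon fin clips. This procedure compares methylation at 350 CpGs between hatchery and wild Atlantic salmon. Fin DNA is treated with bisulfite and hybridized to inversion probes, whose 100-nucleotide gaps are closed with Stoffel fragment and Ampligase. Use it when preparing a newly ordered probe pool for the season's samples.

1. Start with 5–50 nM dNTPs, whatever the polymerase's Km suggests. Higher levels can reduce inserts, since correct circles compete with faulty ones.
2. Fill for 16 hours at 50 °C, because shorter or hotter incubations capture less.
3. Sequence a trial of 5, 50 and 500 nM at 50 and 53 °C. Experience elsewhere is mixed, and salmon may differ.
4. Select by insert fraction, then targets covered, because empty circles inflate library yield.
5. Carry spare markers, as only about half of an unbalanced pool may be usable.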